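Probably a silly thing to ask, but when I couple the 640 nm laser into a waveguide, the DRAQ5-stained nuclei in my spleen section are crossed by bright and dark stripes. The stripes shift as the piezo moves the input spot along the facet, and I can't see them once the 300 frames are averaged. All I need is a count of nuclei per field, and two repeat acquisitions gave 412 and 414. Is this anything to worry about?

No, this is normal, and your acquisition is working as it should. The waveguide carries several modes of light at once, and they interfere to make bright and dark stripes. Moving the input spot changes the mix of modes and shifts the pattern, so averaging 300 frames gives you much more even illumination. That is the purpose of the piezo scan.

Your counts of 412 and 414 differ by about 0.5%, which a couple of touching or borderline nuclei would explain. Keep the same scan range, frame number and counting settings, and count on the averaged image, since stripes in a single frame can hide or split nuclei.

Spleen is densely packed, so merged neighbours are a likelier source of error than the illumination. Overlay the detected outlines on one image, add a watershed step if touching nuclei are being joined, and carry on.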